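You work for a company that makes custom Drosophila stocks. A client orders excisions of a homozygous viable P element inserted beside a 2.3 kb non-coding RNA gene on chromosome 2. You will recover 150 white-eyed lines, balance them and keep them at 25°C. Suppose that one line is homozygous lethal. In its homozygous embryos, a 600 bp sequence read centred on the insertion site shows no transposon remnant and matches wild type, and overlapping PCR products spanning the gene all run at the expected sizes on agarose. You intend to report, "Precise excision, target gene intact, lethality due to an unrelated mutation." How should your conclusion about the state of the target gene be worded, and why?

Start with what each measurement can see. The sequence read examines individual bases, but only for about 300 bp on either side of the old insertion site. Because the element sat beside a 2.3 kb gene, at least 2 kb of that gene remains unread. The PCR products cover the rest, yet agarose reveals only approximate length. A substitution, or a gain or loss of a few bases, would look normal.

Could the normal results have come from the wrong chromosome? A balancer would supply wild-type sequence and hide a deletion, but these embryos are homozygous, so that explanation falls away. A large deletion or retained transposon fragment within the gene should have altered or removed a product. The evidence for a clean junction and a grossly normal gene is therefore good.

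Now consider whether a small, unseen change is worth worrying about. Excision breaks the chromosome, and repair can involve error-prone DNA synthesis extending beyond the break. An element can also hop locally and leave again, depositing a small footprint. These events are uncommon, but this line was singled out from 150 because something in it is lethal. Nor does being non-coding protect the gene, since a few bases can matter for RNA folding or processing.

A mutation elsewhere on chromosome 2 remains quite plausible, and is probably the likelier explanation. However, the viable starting insertion does not show that the gene is dispensable, because an element beside a gene may leave it working. Calling the lethality unrelated could lead the client to discard a useful allele.

Report: "The insertion site is restored to wild type across the 600 bp sequenced. PCR detects no large alteration of the target gene, but small changes outside that read are not excluded. The cause of lethality is undetermined." A hidden lesion is a risk rather than a finding, so sequence the whole gene from homozygous embryos, against the parental chromosome, before calling it intact.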